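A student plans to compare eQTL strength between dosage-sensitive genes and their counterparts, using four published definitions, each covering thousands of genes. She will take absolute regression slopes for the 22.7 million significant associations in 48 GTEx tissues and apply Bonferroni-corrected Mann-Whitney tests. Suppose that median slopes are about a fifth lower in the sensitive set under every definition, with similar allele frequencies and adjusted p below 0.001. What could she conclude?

The 22.7 million associations are not independent. One causal variant can be tagged by hundreds of linked variants and recur across tissues, so the nominal p values overstate the evidence, and Bonferroni does not repair that. Repetition alone, however, does not push slopes downward in one class. To create a gap of a fifth, heavily tagged loci would have to differ systematically in effect size between classes and dominate medians drawn from thousands of genes. That is possible, but less likely than a real difference, given similar allele frequencies and agreement across four definitions, even overlapping ones. Taking one lead variant per gene and tissue, then resampling by gene, would give honest uncertainty and probably retain the direction.

The scale also matters. GTEx slopes come from normalised expression, so they describe effects relative to each gene's variation. This limits any translation into fold changes, but leaves the comparison meaningful.

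She could conclude that detected eQTL associations are weaker in dosage-sensitive genes, by about a fifth in median normalised slope, under all four definitions. This is consistent with selection against large expression changes, although it does not prove that mechanism. The size and consistency of the difference should carry the claim.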